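Ordinary-looking bacteria in fish-tank water, a week after low-dose antibiotics end, might suggest that the drugs did nothing. Yet the community can be clearly altered at the end of dosing and then lose that signature, possibly through water exchange, while the fish's skin community stays changed. A lasting effect in one compartment is no guarantee that it lasts in another.

Worked case

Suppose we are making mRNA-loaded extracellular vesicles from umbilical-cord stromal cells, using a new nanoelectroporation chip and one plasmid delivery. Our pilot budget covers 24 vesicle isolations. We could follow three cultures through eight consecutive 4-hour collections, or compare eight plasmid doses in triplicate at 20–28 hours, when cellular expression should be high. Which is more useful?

The second design trusts a durable signal to time a possibly brief one, which may have faded by then. The cells stand in for the skin and their medium for the water, although no common mechanism is implied. If loading ends early, every dose could look poor and the chip would take the blame.

Adipose-derived stem cells give grounds for suspicion. Their vesicle mRNA and cellular mRNA both peak about 8 hours after nanoelectroporation, and particle release about 4 hours later, but vesicle mRNA drops while the others remain elevated. New cells and hardware need their own curve, so choose the consecutive collections, beginning at the pulse. Count particles and quantify transcript in DNase-treated RNA, then end future harvests where additional medium supplies many particles but few copies.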